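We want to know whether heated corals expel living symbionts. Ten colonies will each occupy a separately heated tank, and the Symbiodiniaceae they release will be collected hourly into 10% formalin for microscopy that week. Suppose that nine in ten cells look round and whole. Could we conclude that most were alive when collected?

Shared tanks would be the usual objection, but yours are independent.

My concern is that appearance is standing in for a direct test after harsh processing. Such processing often leaves more to measure than people expect. Alkali separates DNA strands, for example, yet some alkaline bacterial extracts work in sequencing preparations that need paired strands, for reasons unknown.

If you assume that formalin leaves only shape, you will probably overestimate survival, since dead cells can look whole. So that conclusion would be premature.

You can test those same tubes. On limited evidence, symbionts alive when placed in 10% formalin stay golden-brown in trypan blue, while previously dead ones turn blue. Stain at 0.16% for five minutes, alongside identically fixed healthy and heat-killed cells. If the controls separate and brown cells predominate across colonies, you can conclude that most were alive at collection.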